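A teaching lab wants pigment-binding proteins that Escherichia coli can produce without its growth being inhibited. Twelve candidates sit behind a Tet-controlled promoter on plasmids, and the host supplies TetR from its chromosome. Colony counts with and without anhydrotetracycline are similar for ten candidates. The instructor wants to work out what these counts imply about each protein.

Transform every plasmid into a matched host lacking TetR. To see why, let growth fail above protein level T. Induction gives level I, and absence of repressor gives U. Repression can persist despite extra inducer, so I < T < U is possible: induced cells grow, but repressor-free transformants cannot form colonies. Therefore calculate R, the construct's colonies per microgram divided by the empty vector's. Reproducible values below roughly 0.01 indicate inhibition, provided that DNA transforms uninduced TetR cells normally. This cutoff is borrowed from mycobacteria, so check it with replicates and a known inhibitor.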